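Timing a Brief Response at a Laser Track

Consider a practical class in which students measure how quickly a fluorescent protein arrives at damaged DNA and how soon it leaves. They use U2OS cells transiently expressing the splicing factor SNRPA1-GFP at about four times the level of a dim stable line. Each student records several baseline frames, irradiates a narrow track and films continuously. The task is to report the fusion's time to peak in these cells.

Only molecules that are free to move can build a stripe. At low expression, splicing can occupy so much of a factor that recruitment stays hidden until inhibitors release it. These cells already express a surplus, so ordinary timing analysis is appropriate. Subtract background, divide track intensity by its baseline, and divide again by the corresponding ratio for the whole nucleus. Confirm that the rise exceeds fluctuations in undamaged regions, then read off the time of the maximum. Report it with the expression level, as a property of the overexpressed fusion.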